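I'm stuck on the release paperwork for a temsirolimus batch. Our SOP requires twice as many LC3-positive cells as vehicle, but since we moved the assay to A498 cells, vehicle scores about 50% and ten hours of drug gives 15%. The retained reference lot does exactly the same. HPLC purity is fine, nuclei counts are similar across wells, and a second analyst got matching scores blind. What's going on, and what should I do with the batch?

The SOP criterion is almost certainly at fault, since your reference lot fails too. Hold the batch and raise a deviation with QA, because an invalid test supports neither release nor rejection. With vehicle at 50%, passing would require every cell to be positive.

Most likely, both lots are active. Renal carcinoma lines like A498 can have high basal autophagy, and autophagy destroys LC3-II as well as making it. If temsirolimus speeds clearance more than formation, puncta fall even as flux rises. Lower doses or earlier readouts may still give a rise. Less likely, autophagosome formation or LC3 expression really falls, in which case you need another line.

To distinguish them, run vehicle, reference and batch for 2, 4 and 10 hours, with and without 40 µM chloroquine throughout, watching viability. Chloroquine should prevent a fall caused by clearance. Measure puncta per cell and blot for LC3-II, since percent positive will saturate. More LC3-II with drug plus chloroquine than with chloroquine alone indicates increased formation, while less suggests reduced formation. Confirm mTOR inhibition with phospho-S6K (Thr389) or phospho-S6 in the chloroquine-free wells, and use subconfluent, recently fed cells for consistency, though the baseline may stay high.

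The quickest route to release is a QA-approved retest in the previously validated line, with the reference alongside. Keeping A498 would need revalidation, with limits from treated-to-vehicle ratios in at least three independent reference runs. If clearance is confirmed, pass a batch when positive cells and LC3-II both fall within the reference range, chloroquine prevents the fall and phosphorylation is lost. Unchanged or increased LC3 would then mean quarantine and retesting. Either way, add a suitability requirement that the reference must pass, and chloroquine alone must raise LC3-II, before a batch is scored.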